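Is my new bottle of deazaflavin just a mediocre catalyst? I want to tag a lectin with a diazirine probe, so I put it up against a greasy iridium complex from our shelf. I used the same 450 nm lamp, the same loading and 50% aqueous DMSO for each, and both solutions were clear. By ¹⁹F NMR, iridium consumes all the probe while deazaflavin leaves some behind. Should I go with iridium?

Leftover probe can arise because illuminated deazaflavin turns DMSO into dimethyl sulfone, hastening its own breakdown. The solvent that dissolves your iridium therefore handicaps its rival. Repeat the deazaflavin run in 980 µL of PBS plus 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO, leaving only 2% carryover. Sparge with argon, irradiate for 1, 2, 5 and 15 minutes, and compare with a dark control. Keep the greasy complex in 50% DMSO, or use a water-soluble analogue in PBS. Judge your bottle by the buffer result.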